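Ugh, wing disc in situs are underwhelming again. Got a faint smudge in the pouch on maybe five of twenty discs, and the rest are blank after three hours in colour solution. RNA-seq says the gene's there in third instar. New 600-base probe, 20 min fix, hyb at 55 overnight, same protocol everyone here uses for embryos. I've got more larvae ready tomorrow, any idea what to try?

I'd first suspect a modestly expressed transcript that needs longer development. Three hours is short for a weak probe, and a smudge that keeps appearing in the pouch may well be real. If the discs are still in buffer, put them back in fresh NBT/BCIP. Next time, allow a full day in the dark, changing the solution when it turns pinkish, and continue overnight at 4 °C if needed.

My next suspect is the embryo protocol's proteinase K step, if it has one, because discs are thin and easily overdigested. Tomorrow, invert wandering larvae in cold PBS and get each batch into fresh 4% formaldehyde within 15 to 20 minutes. Your 20 minute fix is fine. Leave the discs on the carcasses until mounting, but remove fat body and gut so solutions reach them evenly. Give half no proteinase K and half a light digestion, around 5 µg/ml for two minutes, followed by a 20 minute postfix.

The third possibility is the new probe. Before dissecting, confirm that the enzyme and polymerase really give antisense, look for a clean band on a gel, and dot blot it against a working probe to check labelling. Its length is fine, as is 55 °C in 50% formamide. Try your usual concentration and three times that, heating to 80 °C for five minutes and chilling first.

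Most importantly, include a proven probe such as wingless under both digestion conditions, plus a sense control to judge the longer staining. If wingless is poor too, the trouble is tissue preparation or detection reagents, and a few embryos stained alongside will separate those. If wingless is crisp, it's your probe or the expression level.

In that case, check the RNA-seq counts and whether they came from discs, since whole-larva expression could be from another tissue. For a scarce disc transcript, pool two or three non-overlapping probes or move to HCR. Fix spare larvae tomorrow and keep them in methanol at −20 °C for that.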